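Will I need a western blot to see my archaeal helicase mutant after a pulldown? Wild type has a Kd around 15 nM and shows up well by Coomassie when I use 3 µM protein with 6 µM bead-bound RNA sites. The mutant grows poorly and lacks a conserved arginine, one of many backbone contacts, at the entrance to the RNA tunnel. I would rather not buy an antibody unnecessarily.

People usually judge band strength from the phenotype, which overlooks the remaining contacts and the concentrations in the tube. Coomassie will probably suffice. With total protein P, sites R and S = P + R + Kd, the fraction captured before washing is [S − sqrt(S² − 4PR)] / (2P). Even at 150 nM, ten times your Kd, that is about 96%. A folded, briefly washed mutant should therefore resemble wild type. Labs do see mixed outcomes, so run one pilot with input lanes before deciding on the antibody.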